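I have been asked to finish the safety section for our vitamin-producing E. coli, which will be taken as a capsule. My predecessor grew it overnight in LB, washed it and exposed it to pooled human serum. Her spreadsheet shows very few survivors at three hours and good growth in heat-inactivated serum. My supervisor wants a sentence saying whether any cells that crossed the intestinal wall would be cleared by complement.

First I must repeat the assay with cells grown in M9 plus 0.4% glucose, alongside LB. E. coli that dies in serum after LB can multiply there after minimal medium, so her spreadsheet cannot settle this. I will wash both cultures, add them to serum without broth recovery, and judge by the higher ratio of final to starting CFU. Gut-derived cells appear to resemble minimal-medium cells, although the evidence is thin. If possible, I will check by assaying bacteria washed from fresh feces of mice carrying only our strain, without culturing them.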